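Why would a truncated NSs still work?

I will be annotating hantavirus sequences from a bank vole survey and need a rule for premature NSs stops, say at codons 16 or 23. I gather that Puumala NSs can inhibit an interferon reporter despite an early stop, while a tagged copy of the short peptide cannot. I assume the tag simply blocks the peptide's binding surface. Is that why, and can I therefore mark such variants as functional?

With a stop at codon 21, plasmid-expressed Puumala NSs loses its C-terminally tagged bands yet inhibits at least as well as wild type. The tagged first 20 residues are inactive. A codon 2 stop leaves little inhibition, which points towards the residual peptide doing the work.

Your tag explanation is plausible, but the fragment also lacks the downstream sequence, and that could be what matters. Its inactivity cannot distinguish the two, much less identify a binding surface.

Nor can you predict neighbouring stops: one at codon 14 loses inhibition. And plasmid behaviour in one human cell line need not hold at natural levels in a vole.

For a functional annotation, put each exact variant in an expression plasmid, keeping the downstream sequence and leaving the peptide unfused. Compare it in independently repeated reporter assays with wild type, empty vector and a matched codon 2 stop, blotted to check for downstream products. Inhibition beyond that no-product control rules out "null" for this assay, while matching it supports the label.

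For your sequence table, enter "NSs truncation" with the stop position, and reserve functional labels for variants you assay.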